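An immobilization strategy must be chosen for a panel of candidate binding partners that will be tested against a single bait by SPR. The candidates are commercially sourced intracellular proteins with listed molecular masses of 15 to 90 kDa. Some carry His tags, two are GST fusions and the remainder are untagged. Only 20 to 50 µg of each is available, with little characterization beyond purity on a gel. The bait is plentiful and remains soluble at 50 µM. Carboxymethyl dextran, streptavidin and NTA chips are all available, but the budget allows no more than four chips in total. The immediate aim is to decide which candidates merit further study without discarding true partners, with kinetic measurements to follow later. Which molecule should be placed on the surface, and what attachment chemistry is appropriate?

I would immobilize the candidates by amine coupling on carboxymethyl dextran and inject the bait. Coupling takes only a few micrograms of each, while the plentiful bait can be injected at concentrations high enough to reveal weak binding. This also avoids relying on uncertain candidate concentrations, and prevents the avidity that dimeric GST fusions would show as analytes.

The main risk is inactivating a true partner through low pH or coupling at its binding site, so use tag capture where you can. Put the His-tagged candidates on one reusable NTA chip, provided the bait has no His tag. Use two dextran chips for the others, and keep the fourth chip in reserve. A four-channel instrument takes three candidates plus a reference per chip, and both GST fusions can share one anti-GST channel, with GST alone as a control.

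For coupling, use 10 to 20 µg/mL in 10 mM acetate at the highest pH that gives preconcentration, usually 4.5 to 5.5. Check the formulations first, since Tris and carrier proteins compete. Aim for a theoretical maximum response of 50 to 100 RU, scaling immobilization to each candidate's mass, and go higher if activity is doubtful. Look up which candidates are homo-oligomers and couple those lightly, so that most attach through one subunit.

Inject freshly gel-filtered bait in a threefold series from about 0.1 to 30 µM in HEPES saline with 0.05% Tween 20. Keep EDTA at or below 50 µM on NTA, and check bait binding to nickel alone. Let bait dissociate in buffer where possible, since regeneration may damage the candidates. Advance anything with reproducible, concentration-dependent binding above the reference, even without saturation.

Treat negatives as unresolved unless a known partner shows that the surface is active. Retest them in reverse on the fourth chip, using lightly biotinylated bait on streptavidin and candidates at 1 to 5 µM as supplies allow. That arrangement is also the better primary screen if the untagged candidates outnumber your channels or the bait sticks to the reference, although it will miss weaker interactions.

Even an active homo-oligomer can fail both ways if the bait binds its buried subunit interface. Before dropping a noncovalent one, pulse its amine-coupled surface with 10 mM glycine for 30 to 60 seconds, stepping from pH 3 toward pH 2 until the immobilized signal falls to one subunit's share (half for a dimer), then repeat the bait series. Acid may unfold it, so check any new binding against an unrelated analyte and an unrelated acid-treated protein.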